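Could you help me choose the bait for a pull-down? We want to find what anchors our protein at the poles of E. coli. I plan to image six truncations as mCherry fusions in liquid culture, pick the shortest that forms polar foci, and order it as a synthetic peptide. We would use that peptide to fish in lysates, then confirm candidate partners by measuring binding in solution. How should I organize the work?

Before ordering, find out whether your fragment localizes without mCherry, because the synthetic peptide won't have it. In liquid-grown E. coli, the nine-residue peptide TlsN makes polar foci with mCherry but hardly any with monomeric superfolder GFP (sfGFP), despite passing glycine-replacement and point-mutant controls. It is unproven that other fragments do this, but if yours does, you could spend months on an inadequate bait.

1. Fuse your shortest candidates to monomeric sfGFP, with arginine at position 206.
2. Make matching fusions to the dimerizing variants R206A and N149Y, either of which restores TlsN foci. Keep the linker, vector and induction identical.
3. Score the fraction of cells with foci, using the full-length protein on monomeric sfGFP as the positive control.
4. Confirm that the fusions are intact and similarly abundant, and that the free tags are diffuse.

Order the shortest fragment that localizes with monomeric sfGFP. If your candidates localize with both dimerizing variants but not the monomeric one, treat them as sufficient when dimerized, and start with a dimeric bait.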